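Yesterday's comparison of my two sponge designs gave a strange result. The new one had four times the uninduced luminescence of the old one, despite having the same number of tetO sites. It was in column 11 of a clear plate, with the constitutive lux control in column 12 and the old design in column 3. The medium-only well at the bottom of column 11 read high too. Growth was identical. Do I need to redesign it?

No, this looks like light leaking from the constitutive lux control in column 12. Clear plates pass light readily between wells, and your medium-only well in column 11 read high with no cells added. The old design in column 3 was far enough away to escape it.

Repeat in an opaque white plate, or a white-walled, clear-bottomed one if you need OD readings. Black plates also work well when there is plenty of signal. Use at least three colonies per design, and put the bright control in a far corner with two empty wells around it, or on its own plate. Place medium blanks beside both designs and compare blank-subtracted luminescence per OD at the same growth stage.

For a quick check with fresh cultures, recreate yesterday's layout, read it, then remove the liquid from column 12 and read again. An immediate drop in column 11, including its blank, confirms crosstalk. If the blank still glows, suspect contamination with lux cells. I wouldn't rescue yesterday's numbers by subtracting that one blank, because the spillover varies from well to well.

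If the fourfold gap survives a clean repeat, sequence both plasmids and compare their copy numbers. Higher uninduced output from a TetR-repressed reporter could simply mean that the new sponge works better, or that the old one has lost sites. If the new one uses bare, spaced operators and the old one whole promoters, some extra leak is expected, since bare operators tend to sequester more TetR per site. In that case, use fewer sites if you want the old baseline back.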